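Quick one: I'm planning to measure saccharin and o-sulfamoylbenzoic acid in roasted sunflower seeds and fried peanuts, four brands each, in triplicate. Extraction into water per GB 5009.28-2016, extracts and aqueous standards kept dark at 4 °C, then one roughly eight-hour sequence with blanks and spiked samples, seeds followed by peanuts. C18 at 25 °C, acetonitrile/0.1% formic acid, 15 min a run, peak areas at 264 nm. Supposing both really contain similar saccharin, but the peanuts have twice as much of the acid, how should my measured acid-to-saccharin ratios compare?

If the comparison came out wrong despite good blanks and spikes, one place to look would be the running order. The peanuts are injected later, so saccharin hydrolysing in the vials would raise their ratio and look like a difference between foods. However, opening the saccharin ring at a useful rate requires heat or harsh pH. These extracts are kept cold and dark, the two groups are only about three or four hours apart on average, and contact with formic acid lasts minutes at 25 °C. Even if the acid were only 5% of the saccharin, a false doubling would need about 5% conversion in that interval, far more than is plausible. The acid is also stable under these conditions, and general detector drift largely cancels in a ratio taken within one injection.

The step those controls see least well is peak assignment. A roasting product beneath the early-eluting acid would add area while leaving reagent blanks clean and spike recovery normal. To erase the twofold difference, it would have to contribute as much as the seeds' entire acid peak, and do so only in the seeds. An equal background of one fifth of that peak in both foods would merely reduce 2.0 to about 1.8. With clarification and chromatographic separation, a major distortion is the less likely outcome for a clearly quantifiable peak, although it matters near the quantification limit. Comparing peak shape and UV spectrum with the standard is a proportionate check.

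The measured acid-to-saccharin ratio should therefore be about twice as high in the peanuts as in the sunflower seeds. Each compound should be quantified against its own calibration curve, since their responses at 264 nm differ, although that factor cancels between foods. The planned storage and sequence are adequate, and reinjecting an early extract at the end would document stability.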